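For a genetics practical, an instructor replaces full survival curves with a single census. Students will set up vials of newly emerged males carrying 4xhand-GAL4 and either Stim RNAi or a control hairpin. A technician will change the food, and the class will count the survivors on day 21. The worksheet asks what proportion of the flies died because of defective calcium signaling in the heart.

**1. What produces the deaths counted at the census?**

The count pools ordinary mortality, heart trouble and anything else the knockdown causes. Because hand is also expressed in the small pumps serving the wings, this driver probably disrupts them too. Wings end up torn or blistered and may pin flies to wet food. Flies with the control hairpin escape this, so simple subtraction overstates cardiac mortality.

**2. What must change at setup?**

Students should take both wings off every male in both genotypes on its day of emergence, however the wings look. They should cut close to the hinge and match CO₂ exposure. Picking out undamaged flies is no substitute, because it may favor weak knockdown. Excess mortality is then the fraction dead among clipped knockdowns minus that among clipped controls.

**3. Could the class just apply a correction factor?**

No. Wings can inflate the median lifespan deficit around 2.5-fold, but that estimate is thinly supported and does not convert to a proportion dead. Parallel unclipped vials will show the wing contribution. A cross with tinC-GAL4, which does not harm wings, tests whether the remaining excess is cardiac.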